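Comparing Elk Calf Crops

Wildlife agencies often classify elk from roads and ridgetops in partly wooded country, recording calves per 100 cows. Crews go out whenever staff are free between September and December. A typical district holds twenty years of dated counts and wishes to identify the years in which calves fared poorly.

Estimate the effect of survey date before ranking years. Ratios can rise despite calf deaths if mothers enter visible groups late, so later counts are not necessarily conservative. Evidence from caribou is limited, and elk need their own slope. Fit ratio = intercept + b × day + c × year, treating periods of growth and decline separately and checking that dates have not drifted steadily with year. Standardise each count to a mid-season day by subtracting b × (survey day − chosen day). Recalculate at both confidence limits of b, allow for sampling error, and accept only differences that persist.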